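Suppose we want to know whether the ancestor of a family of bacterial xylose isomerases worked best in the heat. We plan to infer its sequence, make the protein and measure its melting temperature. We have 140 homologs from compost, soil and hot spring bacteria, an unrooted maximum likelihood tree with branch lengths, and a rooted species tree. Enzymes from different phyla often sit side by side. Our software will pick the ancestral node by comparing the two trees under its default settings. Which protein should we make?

The protein you order depends on the root, so settle that first. Those interleaved phyla suggest heavy transfer, which drags parsimonious reconciliation roots toward the tips. You could end up making a fairly recent enzyme.

Begin with minimal ancestor deviation, or MAD. For each candidate root, take every leaf pair i and j, find their ancestor a, and calculate 2d(a,i)/d(i,j) − 1, where d is path length. Choose the root with the smallest root mean square.

Now reconcile that rooted tree with the species tree and divide transfers by leaves. Up to roughly 0.05, or 0.1 for a nearly flawless tree, reroot by reconciliation with loss, duplication and transfer costs of 1, 2 and 5. Charging 5 generally roots better than the customary 3, even when transfer is common. Beyond those limits, keep MAD, which suffers far less from transfer and tree error.

Remember that MAD weakens when lineages evolve at very unequal rates. If several roots score alike, reconstruct the ancestor for each and see whether your conclusion about heat survives.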